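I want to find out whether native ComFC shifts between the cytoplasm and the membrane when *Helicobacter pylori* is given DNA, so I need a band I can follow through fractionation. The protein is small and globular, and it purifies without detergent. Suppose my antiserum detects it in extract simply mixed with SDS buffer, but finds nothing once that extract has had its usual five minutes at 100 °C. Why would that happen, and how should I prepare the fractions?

Boiling does erase the native ComFC signal with at least one antibody, despite the protein's size and easy purification. Nobody knows why. The protein might aggregate, or the antibody might need a folded epitope, but neither idea has been tested, and your two lanes would not distinguish them.

Omitting the heat recovers a weak band that is sufficient for following fractionation. Confirm that it is absent from a deletion mutant. Since proteases will escape heat inactivation, fractionate in the cold with inhibitors. Then add SDS buffer and load every fraction promptly, unboiled.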